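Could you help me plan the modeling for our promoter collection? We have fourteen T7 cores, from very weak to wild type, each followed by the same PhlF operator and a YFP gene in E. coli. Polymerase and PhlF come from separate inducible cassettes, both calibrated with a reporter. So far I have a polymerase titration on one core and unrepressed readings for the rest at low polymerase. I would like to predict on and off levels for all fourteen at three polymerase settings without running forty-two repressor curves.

One repressor curve can be enough, provided your model lets the off level move. These promoters retain a leak that extra PhlF cannot remove, and it scales with drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. A shared floor would make your strong cores look too tight. With R as PhlF level, fit:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

1. Read each construct without polymerase. Redesign any with host promoter activity, or add that activity to its background β.
2. Fit α, β, K_A and m to your polymerase titration, leaving m free.
3. At fairly strong drive, raise PhlF until YFP plateaus while the calibration shows PhlF still climbing. The transition gives K_R and n, and δ = (floor − β)/x.
4. Get the other K_A values from your low-polymerase readings, keeping everything else shared.
5. Check floors on a very different core and at a second polymerase setting, since transfer across polymerase levels is less well tested. Floor minus β against x should form one line through the origin.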